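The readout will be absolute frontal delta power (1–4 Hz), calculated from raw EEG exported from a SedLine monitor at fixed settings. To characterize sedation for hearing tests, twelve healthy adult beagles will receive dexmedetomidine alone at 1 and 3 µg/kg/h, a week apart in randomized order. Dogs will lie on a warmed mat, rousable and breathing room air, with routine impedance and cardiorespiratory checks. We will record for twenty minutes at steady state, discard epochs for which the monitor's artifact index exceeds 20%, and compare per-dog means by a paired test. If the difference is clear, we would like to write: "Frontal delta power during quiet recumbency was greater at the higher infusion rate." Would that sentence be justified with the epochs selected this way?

The claim is directional, so the issue is whether any step between cortex and per-dog mean could create an increase at the higher rate.

At the electrodes, blinks and head movements can add power at 1–4 Hz. These should be commoner under lighter sedation, so any that escape rejection would tend to raise the low-rate mean. Resting respiration and slow drift lie mainly below 1 Hz, and impedance and cardiorespiratory checks address poor contact and gross physiological disturbance.

At export, display settings can affect the scaling of SedLine data, but fixed settings give both sessions the same scale. Large slow waves could still clip, which would remove more power from the larger signal and shrink the difference.

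At selection, the artifact index is designed for humans and may reject unequal shares of the two recordings. If it removes movement, it will mainly discard aroused, low-delta periods at the lower rate. That leaves the sleepier part of that session, narrowing the cortical difference. If it mistakes large canine slow waves for artifact, it will trim the condition with more delta, again narrowing the difference. A false increase would require it to remove genuine high-delta epochs selectively at the lower rate, or low-delta epochs selectively at the higher rate, and neither mechanism predicts that.

The retained epochs may not represent the whole twenty minutes, but the sentence is restricted to quiet recumbency and claims no effect size. Finally, per-dog means prevent unequal epoch counts from weighting some animals more heavily, while randomized order and a week's washout address sequence and carryover.

The plausible selection biases therefore work against the proposed finding. Given a clear paired increase, the sentence is justified with the epochs selected as planned.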